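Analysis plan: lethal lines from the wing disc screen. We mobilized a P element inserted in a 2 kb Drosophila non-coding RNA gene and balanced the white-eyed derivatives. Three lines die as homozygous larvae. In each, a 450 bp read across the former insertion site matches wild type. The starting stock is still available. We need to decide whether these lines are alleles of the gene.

We will keep all three, because an excision line can carry an indel of a few bases 1–2 kb away, beyond our read. Using a GFP balancer, we will collect nonfluorescent homozygous embryos and amplify overlapping fragments covering the transcript, promoter and at least 2 kb on each side of the site. Every product will be sequenced, since gels miss such changes. Differences from the parental stock, background strain and sibling lines will be confirmed by independent PCR. The frequency of distant lesions is unknown, so gene assignment will also require complementation tests and rescue.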